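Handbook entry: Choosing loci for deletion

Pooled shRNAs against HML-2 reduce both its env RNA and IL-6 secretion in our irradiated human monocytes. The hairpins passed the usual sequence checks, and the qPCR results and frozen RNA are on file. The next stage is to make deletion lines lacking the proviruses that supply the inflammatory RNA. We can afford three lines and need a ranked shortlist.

1. Measure other endogenous retrovirus families in the knockdown RNA before restricting the shortlist to HML-2. Families without hairpin matches may also have fallen, possibly through reduced interferon or NF-κB drive on their promoters. Ranking only HML-2 loci could waste months on minor sources. Evidence for this spread is limited, so check our cells.
2. Select about five expressed or radiation-inducible families, including distant ones. Without expression data, begin with HERV9NC, HERV4 and HERVK3. Use primers conserved within each family's sequence clusters that cannot amplify HML-2, so the signals remain separate.
3. Repeat with individual hairpins, with and without irradiation, because pooling hides differences. Include no-reverse-transcriptase controls to expose DNA contamination.
4. Compute 2^(−ΔΔCt) against reference genes and the non-targeting control. Treat a family as spared only when its confidence interval excludes a meaningful loss, since noise can conceal one.
5. If several families fall, keep them all as candidates and compare their recovery in a double-stranded RNA immunoprecipitation relative to input before ranking loci. If those tested stay level, proceed with expressed HML-2 loci.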